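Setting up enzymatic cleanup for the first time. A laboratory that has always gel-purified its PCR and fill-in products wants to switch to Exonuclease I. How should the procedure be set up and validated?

Run Exonuclease I alongside your gel method on a few split reactions before switching. It removes single-stranded primers but leaves primer dimers, wrong-sized duplexes and plasmid template, so it suits reactions that already give one clean band.

For routine PCR, start with 20 units per 20 µL, directly in the reaction buffer, for 15 to 30 minutes at 37 °C. Inactivate at 80 °C for 20 minutes, or go straight to a column if the duplex is short enough to melt. For Sanger sequencing, include shrimp alkaline phosphatase to destroy dNTPs.

For fill-ins with leftover primers, remove or inactivate the polymerase first. One that stays active at 37 °C, such as Dpo4, can extend transiently paired primers into resistant duplexes during digestion. Heat works for Klenow, but thermostable enzymes like Dpo4 call for a column, followed by digestion in Exonuclease I buffer. You can skip this step if primers are undetectable on a denaturing gel. The risk probably varies with the polymerase and primers, so check your own reactions.

To validate, compare untreated, mock-incubated, digested and gel-purified portions on a polyacrylamide gel stained with SYBR Gold. Include primer alone, with and without enzyme, and your most primer-rich reaction. Look for complete primer loss, no new bands, and recovery and downstream performance at least as good as before. Quantify by fluorescence, because digested primers still absorb at 260 nm.

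Keep gel purification for mixed products, primers with protected 3′ ends, and products whose single-stranded 3′ tails must survive.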